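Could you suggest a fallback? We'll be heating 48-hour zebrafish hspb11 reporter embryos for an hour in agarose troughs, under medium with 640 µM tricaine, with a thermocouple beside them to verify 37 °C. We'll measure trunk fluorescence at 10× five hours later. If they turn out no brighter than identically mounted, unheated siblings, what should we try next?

Most people would suspect underheating, but your thermocouple covers that. I would look at what you add for viewing purposes while the stimulus is acting, since such additions can change a treatment's effect even when controls get them too. An antibody used to label endothelial secretion, for example, traps the cargo and makes an actin drug seem to promote fusion between granules.

Your addition is tricaine, which errs in the opposite direction, erasing the effect. You could end up raising the temperature needlessly or abandoning the line.

Mild warming appears to turn on this reporter by way of overactive muscle, and anaesthesia for that hour alone abolishes the signal. So try the same heat without tricaine, ideally in your first run. Add heated and unheated groups of 20–30 embryos in wells where they can move, check that warmth increases twitching, and anaesthetise them only for imaging 4–5 hours later.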